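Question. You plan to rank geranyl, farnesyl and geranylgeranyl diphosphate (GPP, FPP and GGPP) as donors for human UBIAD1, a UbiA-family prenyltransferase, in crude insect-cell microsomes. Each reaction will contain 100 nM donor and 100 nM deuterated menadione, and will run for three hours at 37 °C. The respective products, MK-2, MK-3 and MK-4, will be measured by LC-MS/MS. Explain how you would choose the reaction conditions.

Model answer. A ranking requires several substrates to be compared, and it is tempting to give them all the buffer customary for the enzyme's family. Yet identical conditions need not be neutral. If an ingredient helps one reaction and hinders another, the ranking partly describes that ingredient.

For this family, the customary ingredient is millimolar magnesium. In UBIAD1 microsomes, adding it can stimulate the GPP and FPP reactions up to 30 mM while suppressing the GGPP reaction, which is fastest with none added. The mechanism is unproven. A magnesium-rich buffer could thus exaggerate the enzyme's liking for short donors.

I would therefore choose magnesium separately for each donor, and since laboratories disagree, I would establish the trends in my own preparation. Starting with 100 mM Tris-HCl at pH 8.5 and 1 mM DTT, I would test every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, alongside mock-infected microsomes, and confirm the pH optimum. I would then give two rankings, one in a shared buffer and one at each donor's optimum, stating the magnesium concentrations for both. The routine MK-4 assay would receive no supplement unless the titration showed a gain.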